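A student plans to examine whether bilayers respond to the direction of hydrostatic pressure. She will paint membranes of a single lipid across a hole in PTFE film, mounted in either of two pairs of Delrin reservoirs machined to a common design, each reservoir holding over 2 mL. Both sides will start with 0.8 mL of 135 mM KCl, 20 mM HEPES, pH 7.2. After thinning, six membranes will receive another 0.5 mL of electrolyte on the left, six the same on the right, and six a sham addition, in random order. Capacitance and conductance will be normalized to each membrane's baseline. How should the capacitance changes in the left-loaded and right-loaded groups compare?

After thinning, the membrane has the same lipid in both leaflets, the same electrolyte on both faces and almost no pressure across it. Adding 0.5 mL changes neither osmolarity nor pH, but raises one surface by roughly 5 mm if the reservoir cross-section is about 1 cm². Under the resulting 50 Pa or so, the film bows away from the loaded side. Over the following seconds to minutes, it draws lipid from its annulus and gains area. Nothing in this sequence distinguishes left from right.

The film could already be slightly bowed if equal volumes stand at unequal heights, so that one addition deepens the bulge while the other first flattens it. However, a 1% mismatch in cross-section would give under 1 Pa, which is small beside the applied load. Reservoirs machined to a common design are unlikely to differ enough to matter.

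The film must also survive until it is read. At a rough tension of 3 mN/m, it can support about 120 Pa across a 100 μm hole, but only about 25 Pa across a 500 μm hole. The load therefore calls for a small aperture, although this limit applies equally in both directions and would not create a directional response.

Both loaded groups should show a capacitance increase of about the same relative size when read at the same time after addition, while the shams stay near baseline. Capacitance follows area and thickness, which are the same for mirror-image bulges.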